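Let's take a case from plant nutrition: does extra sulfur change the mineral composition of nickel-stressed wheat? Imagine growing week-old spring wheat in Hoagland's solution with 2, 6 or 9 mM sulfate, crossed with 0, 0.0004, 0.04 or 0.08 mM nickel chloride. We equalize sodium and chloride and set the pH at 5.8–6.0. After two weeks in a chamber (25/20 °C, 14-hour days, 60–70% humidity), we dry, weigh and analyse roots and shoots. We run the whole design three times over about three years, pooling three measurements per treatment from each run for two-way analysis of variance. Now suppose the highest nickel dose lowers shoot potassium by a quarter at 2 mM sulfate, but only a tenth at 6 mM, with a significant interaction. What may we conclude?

In a factorial experiment, the interaction tests whether the effect of nickel depends on the sulfate supply. Since our runs span three years, we might wonder whether changes in seed or lamps could produce that pattern. But every run contains all twelve treatments and contributes equally to each mean. A run with generally high potassium therefore lifts all treatments together, adding scatter that tends to make an interaction harder to detect. To mislead us, a run would have to shift particular sulfate and nickel combinations selectively, and our defined solution and controlled chamber give us little reason to expect that. We can include run as a block to remove the shared variation, but the treatment means will stay the same.

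With sodium, chloride and pH matched, we may conclude that raising sulfate from 2 to 6 mM lessens the fall in shoot potassium caused by 0.08 mM nickel. In these young wheat plants, the loss shrinks from about 25% to about 10%.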